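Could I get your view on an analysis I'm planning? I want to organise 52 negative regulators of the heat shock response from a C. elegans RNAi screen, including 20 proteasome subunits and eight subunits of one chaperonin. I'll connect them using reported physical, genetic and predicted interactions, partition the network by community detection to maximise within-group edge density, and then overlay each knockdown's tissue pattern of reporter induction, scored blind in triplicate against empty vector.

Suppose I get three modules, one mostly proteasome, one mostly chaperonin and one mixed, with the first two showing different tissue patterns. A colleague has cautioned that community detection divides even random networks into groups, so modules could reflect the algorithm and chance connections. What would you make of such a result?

Your colleague is right that the algorithm will partition almost anything, so obtaining three modules means little by itself. Their membership is what matters. Twenty proteasome subunits and eight chaperonin subunits belong to two established physical assemblies, and chance connections are very unlikely to sort them into their respective groups. Rewiring the network while preserving each gene's number of connections would quantify this, but I would expect those two groups to stand well clear. Their recovery is largely a restatement of known biochemistry.

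The tissue patterns supply the new information, because they played no part in building the network. Random partitions would have no reason to line up with them. The subunits do not represent 28 independent pathways, but agreement among different clones against one complex is good evidence that the pattern belongs to that complex.

I would also ask what empty vector fails to cancel. It controls for background fluorescence, but not for tissue differences in RNAi sensitivity or reporter responsiveness. Those are shared when you compare the two modules in the same strain, however. Knockdown strength is not necessarily shared, and could matter if one pattern were simply a fainter subset of the other. To explain distinct tissue preferences, depletion would have to differ by both tissue and complex, consistently across many clones, which ordinary variation in clone potency would not produce.

I would take the result as good evidence that your regulators include two coherent functional modules whose depletion affects tissues differently, most plausibly because tissues differ in their reliance on degradation and chaperonin-assisted folding. Go ahead with the analysis. Describe the mixed module more tentatively, since it may simply collect the remaining genes, and attach no special meaning to there being exactly three.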